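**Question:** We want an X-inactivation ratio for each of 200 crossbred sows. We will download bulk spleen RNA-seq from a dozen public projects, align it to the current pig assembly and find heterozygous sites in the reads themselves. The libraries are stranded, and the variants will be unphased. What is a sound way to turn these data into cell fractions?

**Best answer:** Consider what else could move your readout, given that the samples may differ in ways you didn't choose. When an unrelated property adds to a measurement, its contribution gets booked as the thing you wanted. Microscopists meet this when measuring height with a hovering pipette. The hovering gap depends on surface charge, so a weakly charged film on a strongly charged support looks too thick.

For you, skew is the thickness and genome-wide allelic imbalance is the charge difference. A small share of public pig samples are lopsided on autosomes too, even after reference-bias filtering. Mixed material is a plausible but unproven explanation. Keeping them overstates both individual skew and the variation among sows.

An imbalanced X, however consistent, therefore isn't enough to show skewed inactivation. After correcting mapping bias, keep each gene's deepest SNP with at least ten reads per allele. Remove sites whose mean reference fraction falls outside 0.40–0.60, along with pseudoautosomal and escape regions. Fold each fraction as max(r, 1 − r) and fit a folded normal to ten or more SNPs. Put two size-matched autosomes from the same sow through the identical pipeline, and discard her sample if either estimate is 0.60 or more. Otherwise, report her X estimate as an approximate cell fraction.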